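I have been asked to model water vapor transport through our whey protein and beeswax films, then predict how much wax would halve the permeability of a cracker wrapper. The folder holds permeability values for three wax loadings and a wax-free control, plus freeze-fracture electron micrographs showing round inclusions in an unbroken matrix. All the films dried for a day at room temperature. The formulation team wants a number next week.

Ordinarily I would take these pictures as grounds for fitting a model of isolated particles in a continuous matrix, but they cannot establish that geometry. A metal-coated fracture reveals topography, and a waxy zone can merge into a protein zone without a visible seam.

That matters for my prediction. Vapor can go around particles, whereas it must cross a continuous layer, whose resistance adds in series. If surface wax supplies much of the barrier, my fit would credit the wrong structure and could extrapolate badly. The permeability values alone won't settle this.

Before fitting, I will recast each loading with Sudan III in the beeswax, keeping the drying schedule. I will inspect sections at roughly 200× with differential interference contrast, using the control to recognize false edge bands. Then I will survey several SEM fields on the top and the underside for waxy deposits.

Color throughout, with no surface enrichment, would justify the particle model. Bands would call for surface layers around a particle-filled core, with allowance for patchy coverage.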